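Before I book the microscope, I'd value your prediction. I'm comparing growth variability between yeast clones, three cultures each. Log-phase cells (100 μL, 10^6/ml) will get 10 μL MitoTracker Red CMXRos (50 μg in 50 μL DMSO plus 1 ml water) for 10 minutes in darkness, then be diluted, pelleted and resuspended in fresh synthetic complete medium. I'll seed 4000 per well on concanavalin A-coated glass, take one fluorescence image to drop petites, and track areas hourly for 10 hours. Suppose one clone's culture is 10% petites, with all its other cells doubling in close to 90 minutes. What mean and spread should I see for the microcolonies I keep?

My first question is whether the stain changes growth. I calculate roughly 8 μM dye, well above the submicromolar levels usual for mammalian cells, and CMXRos binds thiols, so washing will not remove it all. However, those cells often depend on respiration, whereas yeast in glucose mainly ferment and have active drug pumps. Exposure lasts ten minutes, there is only one fluorescence image, and six or seven doublings dilute the retained dye about a hundredfold. Distorting the distribution substantially would require injury lasting several generations, and I think a brief lag is likelier. The roughly 0.4% DMSO is negligible.

I also wonder about missed petites, since they retain some membrane potential. If a fifth escaped the filter, they would make up about 2% of retained colonies. Growing perhaps 30% slower, they would lower the mean by under 1%, though they could add a small slow tail.

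I would expect a mean near 0.46 per hour, or a 90-minute doubling time, with one narrow peak and most of the petite shoulder removed. My rough guess for the coefficient of variation is 5–10%, largely from area measurement and budding phase. I would fit rates after any lag and include an unstained well to confirm that the main peak stays put.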